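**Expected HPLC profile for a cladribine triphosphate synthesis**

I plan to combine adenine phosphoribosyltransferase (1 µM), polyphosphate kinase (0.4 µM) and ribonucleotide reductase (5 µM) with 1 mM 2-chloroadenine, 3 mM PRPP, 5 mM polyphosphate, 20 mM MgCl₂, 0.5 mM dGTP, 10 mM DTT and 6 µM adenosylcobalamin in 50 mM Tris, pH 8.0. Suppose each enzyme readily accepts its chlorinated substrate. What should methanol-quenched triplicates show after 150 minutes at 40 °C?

The transferase converts 2-chloroadenine to 2-chloro-AMP, the kinase takes this to 2-chloro-ATP (assuming it performs both phosphorylations), and the reductase forms the deoxynucleotide. Full conversion in 150 minutes needs only roughly 0.1, 0.6 and 0.02 turnovers per second, respectively, which are modest demands.

Could one step's reagents stall another? Polyphosphate would do so if it stripped out the magnesium, but 20 mM is ample for 5 mM phosphate units plus the PRPP and nucleotides. DTT at 10 mM supplies the reductase and is normally well tolerated by the other two enzyme types. The dGTP directs the reductase towards adenine nucleotides, and any exchange of its phosphates by the kinase should leave it mostly as triphosphate. None of these is likely to block the cascade, while excess PRPP and the effectively irreversible reduction pull it forward.

The triplicates should therefore show cladribine triphosphate as the main chlorinated product, with 2-chloroadenine largely consumed. Expect smaller peaks for the chlorinated ribonucleotides and some cladribine diphosphate, alongside the added dGTP.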